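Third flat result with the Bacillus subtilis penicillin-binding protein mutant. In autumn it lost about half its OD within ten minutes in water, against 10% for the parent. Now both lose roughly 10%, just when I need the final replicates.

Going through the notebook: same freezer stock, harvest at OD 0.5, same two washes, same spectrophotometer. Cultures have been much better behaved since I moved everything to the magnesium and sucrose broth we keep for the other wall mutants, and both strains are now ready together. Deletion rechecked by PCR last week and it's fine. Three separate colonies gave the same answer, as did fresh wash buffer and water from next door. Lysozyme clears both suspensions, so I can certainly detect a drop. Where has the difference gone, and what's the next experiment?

The magnesium and sucrose broth has most likely rescued your mutant. Extra magnesium suppresses the defects of many B. subtilis wall mutants, including penicillin-binding protein mutants, probably in part by restraining autolysins, while sucrose gives osmotic support. The two strains now being ready together fits this, because the mutant is probably reaching harvest with a much sounder wall, which washing won't undo.

Next, grow parent and mutant side by side in the exact autumn medium and the current broth. Split each starter between the two, washing out the supplements and inoculating at about OD 0.01 so that the wall is rebuilt over five or six generations. Harvest each at OD 0.5, whenever it gets there, keep the washes identical, and read at 0, 2, 5, 10 and 20 minutes in water. If you can manage four more flasks, include the autumn medium with magnesium alone and sucrose alone to identify which matters. My bet is magnesium.

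Look at the cells under phase contrast at harvest, since slower growth and bent or otherwise misshapen cells would be early signs that the phenotype is back. Also record OD before and after washing, and take the zero reading immediately, because fragile cells can lyse before you start measuring and leave you assaying the survivors.

If the drop returns, run three independent cultures in the autumn medium for your final replicates. You can keep magnesium in the plates and starters to reduce selection for suppressors. Keep the three flat results as well, and report them as a separate condition, because rescue by the medium is a useful finding.

If the mutant stays resistant in the autumn recipe, check whether the broth lot or supplier has changed, as magnesium content varies in complex media, and try a defined medium with magnesium titrated downwards. Only then would I suspect a suppressor, which your PCR wouldn't detect, and move the deletion into a fresh parent.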